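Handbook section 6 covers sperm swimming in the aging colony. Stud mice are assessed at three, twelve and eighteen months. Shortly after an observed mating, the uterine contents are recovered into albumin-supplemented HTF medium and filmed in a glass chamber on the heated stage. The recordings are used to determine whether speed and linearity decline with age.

Use a nonadhesive chamber validated with fresh ejaculate. Despite albumin, most of these sperm anchor their heads to glass, which depresses both readings.

1. Coat slide and coverslip with 0.5–1% agarose, dry and rehydrate, because both faces catch cells.
2. Divide one fresh ejaculate between coated and plain chambers, since the coating may fail. Epididymal sperm barely stick, so they cannot test it.
3. Require normal beating and roughly 10% attachment or less, so that the swimmers are representative.
4. Measure only free tracks and record attachment per male, because stickiness could mimic aging.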